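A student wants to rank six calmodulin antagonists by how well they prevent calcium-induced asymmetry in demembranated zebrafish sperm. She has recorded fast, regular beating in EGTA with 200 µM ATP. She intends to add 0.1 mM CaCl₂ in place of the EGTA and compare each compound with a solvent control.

**Which detail would catch a specialist's eye?**
Her ATP level was checked only in EGTA. More ATP speeds beating but reactivates fewer sperm, especially in calcium.

**How could that spoil the ranking?**
At pCa 4, 150–200 µM ATP can immobilize her solvent controls, leaving no asymmetric beat to inhibit.

**What should she do first?**
Because the cutoff is uncertain, she should test 50, 100, 150 and 200 µM ATP in both solutions, with 50 µM ADP to reduce frequency variation. Every sample should then receive the level giving the most steadily beating cells in calcium.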